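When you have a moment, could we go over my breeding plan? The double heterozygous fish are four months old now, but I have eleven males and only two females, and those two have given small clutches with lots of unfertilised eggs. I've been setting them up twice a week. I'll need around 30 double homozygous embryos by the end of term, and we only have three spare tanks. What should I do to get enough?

Rest the two females for two weeks, then cross them only every 7 to 10 days. Twice a week is probably too much for these young fish, and your target is reachable if they recover. Assuming unlinked genes, one embryo in 16 will be doubly homozygous, so 480 gives you 30 on average and about 650 makes it fairly safe. That is seven clutches of 100 fertilised eggs, or four to five weeks of successful weekly crosses.

During the rest, feed two or three times daily, including brine shrimp or rotifers. House the females with a few companions you can tell apart, such as a different pigment strain. Meanwhile, test the males against wild-type females and keep the best three or four, since unfertilised eggs can be the male's fault. Set up each female with a proven male overnight behind a divider, then pull it at lights-on and tilt the insert to make a shallow end.

If clutches remain poor, look at the eggs. Opaque or irregular ones point to the female, and a spawning or two may clear old eggs. If they are clear and round but unfertilised, ask your facility about IVF. Keep that as the fallback, since squeezing risks a precious female.

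I'd also start a backup now, using those male test crosses. A quarter of the offspring will be double heterozygotes, so raising 60 to 80 should give you 15 to 20. Use one spare tank for the females and two for these juveniles, within your stocking limits. Low density and generous feeding tend to favour females. They will need about three months, so they may only help next term.

Finally, check whether you have females carrying both mutations in any other stock. One that is homozygous for either gene and heterozygous for the other doubles your yield to one in eight. If your assay allows, fix and bank embryos from each clutch, with sibling controls.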